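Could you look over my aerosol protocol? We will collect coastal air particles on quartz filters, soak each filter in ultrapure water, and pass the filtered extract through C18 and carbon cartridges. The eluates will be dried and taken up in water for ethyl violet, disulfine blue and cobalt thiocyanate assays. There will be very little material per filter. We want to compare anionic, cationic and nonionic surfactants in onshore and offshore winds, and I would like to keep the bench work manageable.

The step to settle first is whether the two eluates share a drying vial. With an estuarine water, merging them before drying gives lower readings for all three classes than measuring them apart and adding, and cationics can drop out of sight. That has not been established for aerosol extracts, but you have little signal to spare.

1. Collect and dry the C18 and carbon eluates individually.
2. Redissolve each in about 4 mL of water.
3. From each, use 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics.
4. Subtract the matching procedural blanks, add the two amounts for each class, and divide by the air volume sampled.

Report cationics as minimum values wherever anionics appear, since anionics can suppress the disulfine blue response.

To find out whether you can save work, divide spare aerosol extract into two identical sets of replicates, each with blanks. Merge eluates before drying in one set only, and redissolve everything in equal volumes. You may merge routinely if both routes give detectable, matching blank-corrected results for all three classes. Start the campaign with the eluates apart.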